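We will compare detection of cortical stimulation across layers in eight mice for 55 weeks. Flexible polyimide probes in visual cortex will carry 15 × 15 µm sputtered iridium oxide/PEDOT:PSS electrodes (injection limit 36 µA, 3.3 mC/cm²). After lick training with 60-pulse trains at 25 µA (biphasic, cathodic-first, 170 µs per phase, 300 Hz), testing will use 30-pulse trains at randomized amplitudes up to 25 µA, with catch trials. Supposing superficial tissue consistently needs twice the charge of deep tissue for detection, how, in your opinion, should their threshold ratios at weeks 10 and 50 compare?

The detail that stands out is how much charge passes through such a small electrode for over a year. A 25 µA phase lasting 170 µs delivers 4.25 nC, which over 225 µm² is about 1.9 mC/cm². If that wore down the coating, sites could deteriorate unevenly, and an electrode effect might be mistaken for a change between layers.

However, the largest pulse uses only about 70% of the stated current limit and under 60% of the stated charge density limit. The pulses are biphasic, test trains last just 0.1 seconds, and most test amplitudes will fall below the maximum. With current-controlled stimulation, a moderate rise in impedance also leaves the delivered charge unchanged, provided that the stimulator can supply the voltage. To shift the ratio, deterioration would have to alter effective stimulation more at one depth than at the other. Both depths share the same materials and randomized amplitude range, so there is little reason to expect that.

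Absolute thresholds may well move. Practice tends to lower them, while tissue changes around the probe can raise them, but any proportional change shared by both depths cancels in the ratio. The switch from 60-pulse training to 30-pulse testing likewise applies to both and precedes both measurements. Because phase width is fixed, twice the charge simply means twice the current.

On your supposition, the superficial-to-deep threshold ratio should therefore be about 2 at week 10 and about 2 at week 50. As an illustration, thresholds of 10 and 5 µA might fall to 6 and 3 µA, with detection improving considerably while the laminar difference stays the same. Calculate the ratio within each mouse at each time point and compare the eight pairs on a log scale, where the expected change is zero.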